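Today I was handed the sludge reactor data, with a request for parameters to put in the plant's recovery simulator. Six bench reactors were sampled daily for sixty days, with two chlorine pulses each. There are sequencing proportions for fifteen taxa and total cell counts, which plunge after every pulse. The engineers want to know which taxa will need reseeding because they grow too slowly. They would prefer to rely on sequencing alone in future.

Reseeding advice would rest on growth rates, and those plunging counts make me uneasy. A log-ratio Lotka-Volterra fit treats load as constant. My instinct is to worry about interactions, since they are the only term load multiplies. But growth is what can lose all agreement with an absolute fit. Interactions should be passable, and chlorine effects should be the sturdiest.

So I'll start with var(count/overall mean). Anything around 1 or more means that relative growth rates stay out of the reseeding decision. That cutoff comes from scant mouse evidence and is untested far above 1, so I need my own comparison.

1. I'll smooth with (p + ε)/(1 + 15ε), starting at ε = 0.001 because smaller values can unsettle forecasts. Multiplying by scaled counts gives abundances.
2. My denominator will be the consistently detected taxon whose Δlog p/Δt varies least.
3. I'll regress log-ratio change per day on yesterday's proportions and chlorine, then log-abundance change per day on yesterday's abundances and chlorine.
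4. Both get ridge, as elastic net could zero different coefficients. Growth, interactions and chlorine each get a penalty, tuned by withholding complete reactors.
5. After subtracting the denominator taxon's parameters from the absolute fit, I'll correlate the fits class by class. For reporting, I'll rebase chlorine effects by subtracting those of the taxon steadiest through the pulses.
6. I'll score withheld forecasts against simply carrying the starting composition forward.

The relative model may forecast composition perfectly well even if its growth terms disagree. Sequencing alone could therefore serve for that purpose, but I'll ask the engineers to keep counting cells for regrowth questions.

My handover must also say that relative coefficients are differences, that small ones have uncertain signs, and that matching fits are no proof of mechanism. Reseeding a truly vanished taxon lies outside this model and needs a reactor test.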